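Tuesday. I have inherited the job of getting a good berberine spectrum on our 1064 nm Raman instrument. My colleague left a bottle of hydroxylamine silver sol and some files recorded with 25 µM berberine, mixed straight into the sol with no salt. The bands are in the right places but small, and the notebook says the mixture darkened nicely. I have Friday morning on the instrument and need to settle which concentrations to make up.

In a salt-free sol, berberine builds the aggregates that enhance its own spectrum, so the dose matters mainly through what it does to the silver. I should expect nothing at 0.1 µM, a sharp maximum around 1 µM, and several times less from 10 to 100 µM. That puts the old files on the weak plateau, and I need to go down.

The darkening doesn't reassure me, as excess berberine also clumps the particles. Nor will I bother working out surface coverage, when the uncertain particle count allows answers from about 0.2 to 5 µM.

My first tube will be 25 µL of 20 µM stock in 475 µL of untouched sol, read straight away. Then I'll do 0.1, 0.5, 5, 10 and 100 µM with identical timing. For each I want the 1242-1308 cm⁻¹ area and an extinction spectrum. The strongest band near 700 nm should accompany the best Raman signal.

The long laser wavelength shouldn't change the curve's shape. Still, 1 µM is a rough optimum for one recipe, so my own series gets the final say.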